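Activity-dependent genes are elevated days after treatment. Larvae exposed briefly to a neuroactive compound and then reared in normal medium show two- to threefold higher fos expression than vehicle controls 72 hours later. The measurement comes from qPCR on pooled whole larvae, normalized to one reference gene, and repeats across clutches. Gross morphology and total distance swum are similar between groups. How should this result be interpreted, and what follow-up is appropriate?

The result shows a reproducible change in relative fos expression, but does not yet establish lasting neuronal activation. Because fos mRNA turns over rapidly, something is probably driving it near collection.

The first candidate is retained compound. Lipophilic compounds accumulate, but even water-soluble kainic acid can stay in larvae for days once injected, so clearance needs measuring for each compound and route. Next come a stronger response to handling, a lasting rise in baseline activity, expression outside the brain, and a shifted reference gene. Normal swimming distance excludes none of these.

I would follow up in this order:

1. Reanalyse existing cDNA with two more validated references, such as rpl13a and eef1a1l1, and add npas4a and egr1. Agreement supports a neuronal response.
2. Compare larvae collected within two minutes of first disturbance with larvae collected 30 minutes after a standard stimulus. This separates baseline activity from reactivity. Use at least three clutches, matched for time of day.
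3. Measure fos alongside larval compound levels by LC-MS at washout and 24, 48 and 72 hours. Parallel declines favour continuing exposure. Without LC-MS, try extra washes or a late antagonist, if one exists, although neither can establish that the compound has gone.
4. Locate the signal by HCR in situ hybridization, or compare heads with trunks.
5. Examine bout structure, sleep and startle habituation.

If brain fos remains elevated after the compound clears, proceed to calcium imaging or field recordings to test for altered excitability.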